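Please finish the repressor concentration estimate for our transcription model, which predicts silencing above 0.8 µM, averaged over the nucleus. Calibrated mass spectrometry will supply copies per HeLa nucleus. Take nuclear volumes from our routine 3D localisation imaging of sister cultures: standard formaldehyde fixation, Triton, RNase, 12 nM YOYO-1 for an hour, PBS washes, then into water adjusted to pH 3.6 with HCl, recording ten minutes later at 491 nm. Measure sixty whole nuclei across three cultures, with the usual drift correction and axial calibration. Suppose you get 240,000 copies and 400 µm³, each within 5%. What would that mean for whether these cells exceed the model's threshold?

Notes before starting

The arithmetic gives 240,000 copies in 400 femtolitres, or 1.0 µM. Two independent 5% errors combine to about 7%, so on paper we're comfortably above 0.8. But the same copies would fall to the threshold in 500 µm³. That takes only a 20% loss of volume between the living cell and my image, or about 7% along each axis.

Triton could extract repressor, but the count comes from separate, calibrated mass spectrometry, so that doesn't touch the numerator. Drift and axial scaling are handled, and sixty nuclei from sister cultures should represent the population adequately. YOYO-1 reports DNA and could underweight sparse regions, but peripheral chromatin should still trace the boundary well, provided I count the nucleoli inside it.

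What I can't dismiss is the state of the nucleus when I record it. It has been fixed, permeabilised, stripped of RNA and then left for ten minutes in almost salt-free acid. Formaldehyde leaves a deformable, charged gel. At pH 3.6, protein carboxylates and some DNA bases take up protons, changing the charge balance, while removing salt strengthens the electrostatic forces. Chromatin could contract as its net charge is neutralised, or the network could swell through unscreened repulsion. I can't confidently assign the direction, and either could exceed 7% in length. Every nucleus would undergo the same treatment, so tight replicates and good optical calibration wouldn't reveal it.

Swelling would mean that the true concentration is higher and the conclusion holds. Shrinkage from, say, 550 µm³, an entirely believable HeLa nucleus, would mean 0.72 µM and reverse it.

I'll report 1.0 µM as provisional, with the threshold question unresolved, and replace the denominator with confocal volumes from live sister cultures in their normal medium, using a gentle DNA stain. A mean clearly below 500 µm³ would put them over the threshold. I'm unsure whether the answer will flip, but quite sure the acid-mounted volume alone can't settle it.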